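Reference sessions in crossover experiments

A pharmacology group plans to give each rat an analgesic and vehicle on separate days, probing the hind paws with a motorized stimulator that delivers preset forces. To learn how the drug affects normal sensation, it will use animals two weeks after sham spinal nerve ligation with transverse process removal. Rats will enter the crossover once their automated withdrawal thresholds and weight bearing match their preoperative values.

These entry criteria can admit hyperalgesic animals. A machine that stops at withdrawal never samples the stronger forces to which the operated-side paw may still overreact. An apparent drug effect on normal sensation could then include relief of surgical hyperalgesia.

Before surgery and again before dosing, deliver a fixed ascending series extending well beyond threshold, with five applications per force at least five seconds apart. Note any passive lifting. Test both paws, and put age-matched naive rats on the same schedule. Rate no response, slight contraction, withdrawal, moving away, and licking or biting as 0 through 4, respectively.

Plot mean rating against force. Measure the area below the curve and above a rating of 1.2, between the paw's preoperative 1.2 crossing and the highest force. Take the later area minus the earlier, examining both signed and zero-floored values. Accept recovery only when the sham-minus-naive confidence interval rules out an excess that matters relative to naive retest variation. Otherwise, consider retesting at four weeks.

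Support is limited, filament-based and inconsistent across laboratories. Check it on your instrument, using ligated rats as positive controls.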